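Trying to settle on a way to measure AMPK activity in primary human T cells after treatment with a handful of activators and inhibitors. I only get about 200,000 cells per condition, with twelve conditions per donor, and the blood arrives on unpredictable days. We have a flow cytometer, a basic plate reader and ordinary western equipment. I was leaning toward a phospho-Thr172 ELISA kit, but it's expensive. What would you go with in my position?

I'd use phospho-flow for phospho-ACC (Ser79) and skip the ELISA. It suits 200,000 cells and lets you bank samples whenever blood arrives. As an AMPK substrate, ACC also reports allosteric activation and inhibition that Thr172 can miss.

- Rest the cells for one to two hours, then treat for 30 to 60 minutes in a 96-well plate, adding fixable viability dye near the end.
- Fix directly in the medium with 2% formaldehyde for 10 minutes at 37°C, because washing live cells can itself activate AMPK.
- Permeabilize in ice-cold 90% methanol and store at −80°C for up to a few weeks.
- Wash, stain for an hour with a titrated rabbit monoclonal, then add a fluorescent secondary. Check that your surface marker clones tolerate methanol.
- Stain each donor's conditions together and report median fluorescence relative to vehicle.

Validate once against a western using spare or expanded T cells, comparing vehicle with a direct activator such as MK-8722 at 1 to 10 µM. Include a phosphatase-treated flow sample to define background, and freeze extra control aliquots to track batches.

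If the flow shift is too small, as it may be in resting cells, blot for phospho-ACC and total ACC instead. Lyse each whole pellet in 20 µL of sample buffer and use a 6% gel with wet transfer.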